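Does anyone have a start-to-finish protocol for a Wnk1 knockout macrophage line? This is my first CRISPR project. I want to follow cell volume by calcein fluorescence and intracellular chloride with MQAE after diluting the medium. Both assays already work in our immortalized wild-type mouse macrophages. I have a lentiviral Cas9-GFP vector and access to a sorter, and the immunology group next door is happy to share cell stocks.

Ask your neighbors for immortalized macrophages that lack ASC, NLRP3 or caspase-1, and make the knockout in those. WNK1 responds to falling chloride by activating cotransporters that replenish chloride and potassium. Without it, NLRP3 fires more readily, so your present line would probably lose its nulls to pyroptosis and return only wild types and heterozygotes. A RIPK1-deficient line will not solve this.

1. Confirm that your question can do without the inflammasome. Volume and chloride assays often can.
2. If no suitable stock exists, knock out one of those three genes first. Check that LPS followed by nigericin no longer releases IL-1β.
3. Introduce Cas9-GFP with guides against Wnk1 exon 1, sort green cells and grow single clones.
4. Screen 30–40, anticipating about 20% nulls. Your chance of at least one is 1 − (1 − p)^n for n clones at null frequency p. Adjust p after the first batch.
5. Sequence the locus and blot for WNK1, using a gradient gel and overnight cold transfer for this large protein. Do not accept heterozygotes, which retain WNK1 function.
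6. Run your assays against control clones from the same deficient parent.
7. Track propidium iodide entry or LDH release, because pyroptotic swelling can resemble failed volume regulation.

If you do need the inflammasome, skip cloning. Immortalize macrophages from floxed Wnk1 CreERT2 mice, expand them, and apply 4-hydroxytamoxifen for 48 hours at a dose titrated by immunoblot. Assay promptly with treated controls. Primary macrophages from homozygous floxed LysM-Cre mice are another option.

This advice rests on limited evidence. Death during cloning is inferred, lines may differ in editing efficiency, and rare nulls might still emerge from wild-type parents. Since primary nulls survive, the obstacle may be peculiar to immortalized cells or long culture. Cloning under an inflammasome inhibitor is untested. To check for selection yourself, sequence edited pools from both backgrounds over several passages and see whether frameshift alleles decline.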